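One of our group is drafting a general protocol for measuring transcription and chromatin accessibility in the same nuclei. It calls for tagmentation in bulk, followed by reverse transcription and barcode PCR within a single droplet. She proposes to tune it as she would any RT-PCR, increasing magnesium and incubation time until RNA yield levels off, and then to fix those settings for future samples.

**Comments on the draft**

This tuning would steadily trade away ATAC quality. RNA yield rises between 2 and 4 mM MgCl₂, and with longer reverse transcription, while the fraction of ATAC reads in peaks (FRiP) goes down. The protocol should specify the following, with amounts referring to the finished droplet.

1. Bring MgCl₂ to 4 mM.
2. Include 1 µM unamplifiable decoy DNA in the master mix, with the aim of capturing leftover Tn5.
3. Include 0.5 µM of an oligonucleotide that pairs with the Tn5 adapter and has a blocked 3′ end.
4. Encapsulate, incubate at 42°C for 90 minutes, and run the barcode PCR.
5. Evaluate FRiP together with RNA UMIs per nucleus.

Steps 2 and 3 make the difference. They give approximately the FRiP of 2 mM with the RNA yield of 4 mM. They also cut down the rare reads that cross between libraries.

**Is this certain to work?**

No, not in every system. It works for mouse fibroblast nuclei on one droplet platform. HEK293T cells, mouse brain and testis give usable data with the whole recipe, but the additives' share in that is unclear. The rescue is not established for other Tn5 loads, additive doses, primers or platforms. Its mechanism is also unproven, but that is no reason to hesitate, as the recipe works whether the loss comes from renewed Tn5 activity and free adapters or from mispriming.

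For an unfamiliar system, she should take one tagmented preparation through duplicate reactions at 2 mM, at 4 mM alone and at 4 mM with both additives. She should compare both metrics at equal depth, on identical peaks, without filtering on FRiP. Differences no larger than duplicate scatter mean that FRiP does not require the additives. A loss they cannot repair means reducing magnesium or incubation time, and a loss they repair means keeping them. The protocol should list both as the default.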